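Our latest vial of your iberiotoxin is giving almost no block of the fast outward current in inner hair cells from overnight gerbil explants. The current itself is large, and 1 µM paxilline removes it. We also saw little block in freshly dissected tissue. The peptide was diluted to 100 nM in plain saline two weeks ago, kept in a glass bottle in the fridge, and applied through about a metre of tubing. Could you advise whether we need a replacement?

You probably don't need a replacement yet, as the likeliest problem is loss of peptide from the working solution. At 100 nM without carrier protein, iberiotoxin can adsorb to glass and tubing, and two weeks in saline also allows degradation. Your paxilline result confirms that the current is BK, and poor block in fresh tissue argues against an effect of culture.

Please make a fresh 100 nM dilution on the day from frozen stock or unused powder, in saline containing 0.1% BSA, using low-binding polypropylene tubes. Include the same BSA in your control solution, and add it after any bubbling to avoid foam. Apply the toxin from a local pipette or through the shortest possible line, first rinsed with BSA saline. Allow five to ten minutes, since block develops slowly, and monitor the current about 1 to 2 ms into a step to around -25 mV. Finish with paxilline to define complete block, then clean or replace the line because paxilline lingers.

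If that works, the vial is fine. Store the remaining stock at 10 to 100 µM in single-use aliquots at -20°C or below, and discard working solutions daily.

If block remains weak, the next possibility is poor access. Clear the supporting cells around the cell's neck, where BK channels cluster, and confirm delivery by passing 5 mM TEA through the same applicator, which should reduce the current within seconds. Then try 300 nM toxin. Some BK channels, notably those containing the beta4 subunit, resist iberiotoxin while remaining sensitive to paxilline, but this is unlikely if an earlier vial worked in the same preparation.

If freshly prepared toxin still fails despite good delivery, or the whole vial went into that bottle, you will need new material. Please send us the lot number, reconstitution and storage details, and example traces so that we can investigate and discuss replacement. Meanwhile, 1 µM paxilline is a sound way to continue isolating the current.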